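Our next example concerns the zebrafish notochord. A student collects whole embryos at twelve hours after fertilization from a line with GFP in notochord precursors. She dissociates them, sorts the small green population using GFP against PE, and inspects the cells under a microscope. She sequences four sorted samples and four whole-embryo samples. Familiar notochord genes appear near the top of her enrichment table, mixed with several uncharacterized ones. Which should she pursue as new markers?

A table like this is made by pooling RNA from every cell in the gate and dividing each gene's abundance by its abundance in the whole animal. Any cell type concentrated by the sort can therefore contribute high ratios. In larvae several days old, that matters a great deal. Digestive cells can pass the gate and the microscope check, and their enormously abundant enzyme transcripts can push real markers far down the list.

Now look at the age of her animals. At twelve hours, the embryo is forming its early somites. It has no differentiated pancreas and no cells filled with digestive enzyme transcripts. That source of false leaders is absent, and the familiar notochord genes are sitting just where we would hope. She should read the table from the top in the usual way.

First, she checks that the replicates agree and that the libraries are of comparable quality. Second, she tests for differential expression, controls the false discovery rate, and ranks the significant genes by fold enrichment, requiring enough reads for a stable estimate. Third, she marks likely responses to dissociation, since only the sorted samples went through that treatment. She checks what is known about those genes before discarding any.

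Fourth, she takes the highest remaining uncharacterized genes and looks up any recorded expression, favouring those without strong domains elsewhere. Finally, she makes probes and performs in situ hybridization on intact embryos of the same stage, with a known notochord probe as a positive control. Enrichment nominates a marker, and staining shows where it is expressed.

She has no viscera to remove and no reason to hunt hundreds of places down for markers buried under enzymes. The unfamiliar genes beside her known markers are her best candidates.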